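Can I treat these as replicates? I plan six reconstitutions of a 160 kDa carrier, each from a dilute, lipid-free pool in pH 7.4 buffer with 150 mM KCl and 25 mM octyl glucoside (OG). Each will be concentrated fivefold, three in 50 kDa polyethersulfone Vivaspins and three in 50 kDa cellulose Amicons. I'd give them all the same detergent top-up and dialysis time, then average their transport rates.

Best answer. Mixing filter products can matter, because equal ratings needn't mean equal retention of a micelle-forming additive. It depends on device and starting concentration, and micelle mass won't predict it. Dilute dodecyl maltoside, for instance, passes your Vivaspin but roughly triples in your Amicon or a 30 kDa Vivaspin.

To split your replicates into two groups, though, at least one device would have to hold the detergent back. OG at ordinary working concentrations passes freely through both, and you have neither lipid nor abundant protein to change that.

So go ahead. Take free OG as 25 mM in all six, include protein-bound detergent as usual when calculating the top-up, use one dialysis schedule and average the rates.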